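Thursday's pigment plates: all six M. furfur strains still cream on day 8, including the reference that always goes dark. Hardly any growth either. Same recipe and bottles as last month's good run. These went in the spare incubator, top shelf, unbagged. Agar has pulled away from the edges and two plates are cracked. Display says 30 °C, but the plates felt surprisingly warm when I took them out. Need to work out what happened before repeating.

Most likely the spare incubator ran hot and dried the plates out. Shrunken, cracked agar shows water loss, and plates at 30 °C shouldn't feel warm. With so little growth I wouldn't expect pigment, so this run says nothing about the strains.

There are two possibilities to separate:

1. The top shelf is well above the displayed temperature. I'll leave an independent thermometer in a flask of water there overnight, with another on the middle shelf, or use a logger to catch swings. If both read high, the incubator needs recalibrating. If only the top does, it's a hot spot. M. furfur tolerates 37 °C, so heat alone would probably mean around 40 °C or more.
2. The temperature is right, but airflow dried the unbagged plates. If the readings are near 30 °C, that's my answer, and bagging should fix it.

The repeat needn't wait. I'll pour fresh plates at about 25 ml, inoculate heavily from fresh cultures rather than these stressed ones, and put them in last month's incubator, loosely bagged with a damp towel. One extra bagged reference plate in the spare will show whether it's usable.

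I'll check for shrinkage on day 2 and expect the reference to be browning by day 8. If it stays pale on moist plates at a verified 30 °C, I'll remake the tryptophan solution and revive the reference from frozen stock.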